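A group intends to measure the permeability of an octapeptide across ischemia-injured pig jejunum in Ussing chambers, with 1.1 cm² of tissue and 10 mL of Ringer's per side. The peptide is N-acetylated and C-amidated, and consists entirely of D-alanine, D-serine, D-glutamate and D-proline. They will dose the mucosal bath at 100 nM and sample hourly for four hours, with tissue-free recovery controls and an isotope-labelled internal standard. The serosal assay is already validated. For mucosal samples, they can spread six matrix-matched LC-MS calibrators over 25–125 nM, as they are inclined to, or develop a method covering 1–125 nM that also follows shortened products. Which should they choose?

The mucosal calibration needs to extend below 25 nM only if something can remove more than three quarters of the dose. Each bath starts with 1 nmol of peptide, so over 750 pmol would have to disappear within four hours.

The jejunum serves as a barrier, but it is also a digestive surface, and ischemic injury releases intracellular enzymes into the bath. An ordinary octapeptide could be largely destroyed there. This one, however, has both ends blocked against exopeptidases and contains only D-residues, leaving no bond that the usual pancreatic, brush-border or cytosolic proteases readily recognise. D-amino acid oxidase acts on free amino acids, which would first have to be released. Adherent bacteria may carry enzymes that accept D-residues, but extensive cleavage of a capped peptide by rinsed tissue over this interval is unlikely. A method for shortened products would probably have little to measure.

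The tissue also removes peptide by letting it through. Even assuming a generous permeability of 10⁻⁵ cm/s, an area of 1.1 cm² over 14,400 seconds clears only 0.16 mL, or 1.6% of the bath. Ten times that permeability would still leave about 85 nM.

Chamber walls and sampling tubes offer surfaces for adsorption, and gassing adds an air interface. A small, hydrophilic, negatively charged peptide should have little affinity for these, and the tissue-free controls will reveal any such loss. Those controls lack mucus, but mucin is also negatively charged and is unlikely to capture most of the dose. Gassing can additionally concentrate the bath, although about 2 mL would have to evaporate to reach 125 nM. Finally, Ringer's salts and shed protein can suppress ionisation, which the matched matrix and labelled internal standard already address.

Mucosal concentrations should therefore remain near 100 nM, while the low serosal concentrations have their own validated assay. The group should use the six calibrators over 25–125 nM.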